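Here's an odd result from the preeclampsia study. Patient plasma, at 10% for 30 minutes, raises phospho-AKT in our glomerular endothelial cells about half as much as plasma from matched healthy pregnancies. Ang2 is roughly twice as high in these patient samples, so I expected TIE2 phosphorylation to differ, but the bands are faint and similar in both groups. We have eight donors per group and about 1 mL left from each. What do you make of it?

I suspect the AKT difference comes mostly from something other than TIE2. Plasma activates AKT through VEGF, IGF-1, insulin and lipids such as S1P. At 10%, Ang2 is probably at a few ng/mL or less, well below the hundreds usually used to shift TIE2 phosphorylation in culture. Faint, similar bands are therefore unsurprising, although they can't exclude a small effect.

My first candidate is sFlt-1, which is high in preeclampsia and traps VEGF and PlGF, including VEGF made by the cells. Free VEGF is also low in diluted plasma, though, so reduced IGF-1 or S1P activity is a serious second possibility. Third is a collection difference, since residual platelets release AKT activators, including Ang1. Check anticoagulant, spin protocol, freeze-thaw history and medication, particularly heparin, which raises circulating sFlt-1.

Measure sFlt-1 in each sample, then move to a 96-well phospho-AKT assay, where 50 µL per well uses only 5 µL of plasma. Aliquot everything at the next thaw and pool 50 µL per donor within each group. That gives you about 80 wells per pool while preserving most of your material.

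Test both pools in triplicate with a VEGFR2 inhibitor, an IGF-1/insulin receptor inhibitor, an S1P1 antagonist, an Ang2-neutralizing antibody and TIE2 knockdown, each with its own control and a no-plasma baseline. Look for the treatment that closes the gap between groups, since several may lower both signals. Also spike healthy plasma with sFlt-1 to the patient level. If that reproduces the defect, and depleting sFlt-1 rescues patient plasma, you have a strong case. If Ang2 neutralization rescues it and TIE2 knockdown removes the gap, your original idea stands. Include recombinant Ang1 and VEGF to confirm that these cells respond to both.

If nothing closes the gap, compare 10% healthy plasma with and without added patient plasma, using 20% healthy as a control. Suppression suggests an inhibitor, while an unchanged or higher signal suggests a missing activator. Confirm the decisive result in all sixteen donors individually, because one unusual sample can dominate a pool.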